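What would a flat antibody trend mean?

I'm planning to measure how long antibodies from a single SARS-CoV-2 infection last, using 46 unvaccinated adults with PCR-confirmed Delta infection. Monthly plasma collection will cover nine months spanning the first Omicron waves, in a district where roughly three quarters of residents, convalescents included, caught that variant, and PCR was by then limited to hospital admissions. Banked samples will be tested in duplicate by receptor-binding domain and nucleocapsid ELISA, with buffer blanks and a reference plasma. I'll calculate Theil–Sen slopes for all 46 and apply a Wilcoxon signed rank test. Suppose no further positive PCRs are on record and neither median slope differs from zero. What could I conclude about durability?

The logic of reading a slope as antibody decay comes from convalescent cohorts with one exposure and little chance of another. It relies on nothing restimulating the response between samples, and your cohort is unlikely to meet that condition. At the district's attack rate, roughly 34 of your 46 participants would catch Omicron. With PCR restricted to admissions, almost none of those infections would be recorded.

Is that enough to flatten the trend? Antibodies might fall roughly two- to fourfold over nine months, while reinfection commonly raises them severalfold or more. Theil–Sen slopes tolerate a few outliers, but a sustained step upward midway affects over half the pairwise slopes. The Wilcoxon test cannot rescue this when most participants are affected. Nor does nucleocapsid provide independent reassurance, because reinfection boosts both antibodies.

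You could therefore conclude only that no net trend was detected in a heavily re-exposed cohort. The likeliest explanation is waning offset by unrecorded reinfections, so it would not show that antibodies from one infection are durable.

Your monthly samples can still help. Plot each person's trajectory, define reinfection as a rise beyond assay variation (say twofold, ideally in both antigens), and censor from the last sample before that rise. Estimate decay with confidence intervals from the remaining segments, allowing for time since Delta infection, and check it against samples predating Omicron. Only about a dozen people may remain uninfected throughout, possibly those with stronger responses, so the nine-month estimate will be tentative. Adding regular swabs would help identify reinfections directly.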